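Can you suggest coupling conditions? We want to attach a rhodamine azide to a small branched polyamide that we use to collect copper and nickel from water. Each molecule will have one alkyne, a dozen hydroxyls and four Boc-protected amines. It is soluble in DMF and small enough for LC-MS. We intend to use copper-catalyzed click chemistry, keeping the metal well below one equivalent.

Your material's job is to collect the very element you need as a catalyst. Any such scavenger, present in excess, may strip a reaction of its active metal, and disabling some of its binding groups may leave plenty more.

With the amines capped, your polyamide still has hydroxyls and amides packed together. I suspect that copper and ascorbate alone could leave it unlabeled, and you might mistake that for a faulty alkyne.

This can happen with the metal-binding peptide caspofungin. Boc protection doesn't ensure that it clicks, probably because the rest of the molecule holds the copper, and adding 2,2′-bipyridine can rescue it. Reports are mixed even there, so your material needs its own check.

Start with the ligand already present. Use about 8 mM alkyne and two equivalents of azide in DMF under argon. As trial amounts, add 0.2 equivalents each of premixed copper(I) iodide and bipyridine, and 0.4 of ascorbate. Run a small sample without bipyridine too, and compare by LC-MS at two hours. If both stall, try 60°C and more copper-bipyridine complex.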